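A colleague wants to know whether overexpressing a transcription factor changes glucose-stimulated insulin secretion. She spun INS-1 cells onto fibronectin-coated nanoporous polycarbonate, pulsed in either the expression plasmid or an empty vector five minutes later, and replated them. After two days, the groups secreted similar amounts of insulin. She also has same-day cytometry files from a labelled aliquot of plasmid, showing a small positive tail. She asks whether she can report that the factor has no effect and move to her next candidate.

Plasmid uptake in cells pulsed minutes after centrifugation depends heavily on the surface beneath them, probably because only cells that adhere quickly seal the pores. Her small positive tail suggests that most of the insulin came from untransfected cells, which would hide even a substantial effect. She cannot yet dismiss the factor.

Fibronectin sounds reassuring, but its successes involve hours of culture on the membrane. Limited evidence in INS-1 suggests that after a brief spin it does little to rescue the poor delivery seen on bare or PVP-coated polycarbonate.

She should have membranes coated with about 12 nm of alumina, using atomic layer deposition at 90 °C, and test them alongside fibronectin at her five-minute interval. Immediate labelled-plasmid readings will show whether the expected large gain holds in her hands.

Once it does, she should repeat both constructs, replate known numbers, and confirm expression at 48 hours. Untreated and DNA-free pulsed controls belong in that run. She should also normalise secretion to the cells actually remaining, because efficient plasmid delivery can cause cell loss that would resemble reduced secretion.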